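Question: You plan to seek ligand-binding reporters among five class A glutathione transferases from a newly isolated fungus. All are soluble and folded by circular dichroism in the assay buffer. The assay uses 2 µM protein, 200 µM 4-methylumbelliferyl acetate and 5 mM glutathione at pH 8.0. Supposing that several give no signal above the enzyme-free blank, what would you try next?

Model answer: Misfolding is the obvious suspect, but the circular dichroism argues against it.

More telling is that five distinct proteins would have been tried in only one mixture. A fixed condition lies nearer to some candidates' optima than to others', so failure may describe the test. In platelet assays, for unknown reasons, calcium-containing saline apparently loses to plain saline in freshly drawn blood but beats it in rested blood, using the same activating peptide.

Here glutathione is held constant, as the waiting time is there. If it hinders some isoforms, we would wrongly write them off.

Known fungal class A isoforms can cleave this ester slowly without glutathione, and adding it stimulates some but hides others completely. For a new species, that is a suspicion to test. Repeat all five with zero and 5 mM glutathione, reading fluorescence for an hour against a separate blank for each condition. Score the two independently. A suppressed isoform should show a clear slope only without glutathione. Confirm that its product exceeds the enzyme concentration and that a mock purification is inactive. If so, use inhibition of that glutathione-free reaction to detect ligand binding.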